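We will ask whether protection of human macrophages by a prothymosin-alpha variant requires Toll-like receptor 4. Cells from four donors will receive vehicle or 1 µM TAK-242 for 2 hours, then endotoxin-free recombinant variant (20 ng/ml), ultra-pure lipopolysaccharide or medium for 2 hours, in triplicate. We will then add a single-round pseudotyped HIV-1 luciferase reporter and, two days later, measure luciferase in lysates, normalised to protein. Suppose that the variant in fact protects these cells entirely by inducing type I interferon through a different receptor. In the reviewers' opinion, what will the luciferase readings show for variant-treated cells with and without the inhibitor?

Variant-treated cells should give low luciferase readings both with and without TAK-242, reduced to a similar degree relative to their matching medium controls.

TAK-242 binds the intracellular domain of Toll-like receptor 4 and prevents it from recruiting its adaptors. A variant acting through another receptor will still induce type I interferon, which will establish an antiviral state and reduce reporter infection.

We considered whether the inhibitor might weaken antiviral responses generally and so mimic receptor dependence. It would have to block either the other receptor's pathway or signalling downstream of the interferon receptor. At 1 µM, a standard working concentration, it is selective for Toll-like receptor 4 and is not expected to do either. The inhibitor-plus-medium wells will also reveal any shift in baseline infection, and normalising to protein allows for modest differences in cell number.

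Lipopolysaccharide should lower luciferase in vehicle-treated cells and lose most of that effect with TAK-242, confirming that the blockade worked. Although absolute readings will vary among donors, this pattern would correctly show that the variant's protection does not require Toll-like receptor 4 signalling.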